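To learn whether a plant DNA element responds to methylation, one can attach it to a reporter, put it into a leaf and aim a methylating enzyme at it. I read that even a responsive element may show no change, probably because the leaf has already methylated the incoming DNA.

What I take from this is that a host may perform the very step I think I am supplying.

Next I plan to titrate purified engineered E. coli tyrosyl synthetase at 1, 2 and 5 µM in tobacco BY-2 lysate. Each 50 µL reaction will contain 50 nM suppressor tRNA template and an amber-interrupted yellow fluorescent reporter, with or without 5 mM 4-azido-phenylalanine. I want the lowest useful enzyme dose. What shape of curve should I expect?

Once again an enzyme goes into a host with similar machinery, and whatever the host accomplishes first leaves less for the newcomer to change. For the leaf read the lysate, and for methylation read tRNA charging. My curve could start high and rise little. I would be tempted to call 1 µM an excess, when it might be doing nothing. The match has a limit, though: methyl marks can be stripped from one element, whereas stripping out the lysate's synthetases would stop translation.

Analogy couldn't tell me whether this substrate is affected, but it is. BY-2 lysate suppresses amber codons with the azide and tRNA alone, probably using its own synthetases, so analogue dependence won't vouch for mine. I'll add a zero-enzyme point with everything else unchanged, subtract a template-free blank, and count only a reproducible rise above that point. If all doses sit near an amber-free reference, I'll reduce the tRNA template to 25 nM and titrate again from zero.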